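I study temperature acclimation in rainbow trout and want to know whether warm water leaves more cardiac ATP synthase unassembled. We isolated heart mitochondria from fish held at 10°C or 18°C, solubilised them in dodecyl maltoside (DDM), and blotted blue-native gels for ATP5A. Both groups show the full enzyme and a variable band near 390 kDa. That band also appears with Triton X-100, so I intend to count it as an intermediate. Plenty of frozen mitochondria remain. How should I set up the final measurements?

Both of your detergents were tested in the presence of Coomassie G-250. The dye can pull F1 off Fo, producing a band just where yours runs, so swapping detergents has not shown that this species existed in the fish. Make the final measurements by high-resolution clear-native PAGE, where mixed detergent micelles provide the charge.

1. Solubilise for 15 minutes on ice in 0.5% DDM, 1 M 6-aminocaproic acid and 50 mM bis-tris, pH 7.0. Titrate DDM for trout heart, beginning at 1–2.5 g per gram of protein, then hold that ratio constant.
2. Spin at 16,000 × g for 20 minutes. To the supernatant, add one-tenth volume each of 50% glycerol and 0.1% Ponceau S. Allow no Coomassie in any sample or buffer.
3. Apply 5–10 µg of protein to a 3–12% gradient gel with a 3% stack.
4. Start with a cathode buffer of 50 mM Tricine, 15 mM bis-tris, 0.05% sodium deoxycholate and 0.02% DDM, and an anode buffer of 50 mM bis-tris-HCl, both near pH 7.0.
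5. Run at 4°C, using 100 V through the stack and then 200 V, capped at 15 mA. Stop before the front leaves the gel.
6. Blot for ATP5A. Using mammalian sizes as a guide, look for holoenzyme near 610 kDa, F1 near 390 kDa and free subunit near the front. Enzyme lacking the mitochondrially encoded subunits can run near 550 kDa.
7. Divide holoenzyme signal by all ATP5A signal in the lane for a semi-quantitative assembled fraction.

Confirm the holoenzyme with an ATP8 antibody, if one recognises trout. Healthy control hearts should give little or no free F1.

Evidence for the dye effect is qualitative, and only some samples suffer it, so your old values cannot be corrected. Check your own material by running one extract on both gel systems. F1 seen only with Coomassie points to an artefact.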